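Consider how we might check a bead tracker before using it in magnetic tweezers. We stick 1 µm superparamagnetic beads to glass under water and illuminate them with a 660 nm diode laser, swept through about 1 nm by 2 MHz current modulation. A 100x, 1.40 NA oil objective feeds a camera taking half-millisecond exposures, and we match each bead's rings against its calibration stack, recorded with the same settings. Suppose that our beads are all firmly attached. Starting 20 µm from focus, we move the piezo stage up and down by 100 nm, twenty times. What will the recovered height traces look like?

Let's sit on a bead. We're stuck to glass, under water, scattering red light that interferes with the light passing by. The wavelength sweeps about a thousand times per exposure, so every frame records the same average illumination.

Does that averaging erase our rings? The coherence length is roughly the wavelength squared divided by the sweep, about 0.4 mm. At 20 µm from focus, our scattered light differs in path from the direct beam by only a few micrometres, perhaps ten for outer rings. Washing those out would take a sweep tens of times wider. Stray reflections with millimetre path differences fade, while our rings survive.

As we wait between calibration and measurement, our iron oxide absorbs some light, but water carries the heat away and our temperature settles quickly. Firmly attached, we can't diffuse or swivel, so we still look like our stack. The microscope may drift by nanometres to tens of nanometres, which would tilt the baseline without hiding abrupt steps. When the stage moves, we ride with the glass, exactly as during calibration. The oil-to-water correction needed for a bead rising off the surface therefore doesn't apply when we compare in stage units.

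Back at the screen, we should see clean square waves, with twenty up-and-down cycles of about 100 nm, synchronous across beads. The plateaus should be flat apart from roughly nanometre-scale noise, brief piezo settling and slow shared drift. Subtracting one bead's trace from another should leave a nearly flat line.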